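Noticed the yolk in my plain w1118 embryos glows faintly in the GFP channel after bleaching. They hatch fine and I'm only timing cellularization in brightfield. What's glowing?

That's normal yolk autofluorescence. The yolk granules contain naturally fluorescent material that is excited by UV and blue light and emits broadly enough to pass through a GFP filter. Flavins probably contribute, though the glow isn't down to one compound. Wild-type embryos show it too, and the bleach has simply removed the chorion and given you a clearer view.

It has no bearing on brightfield timing, and good hatching suggests your dechorionation is fine, so carry on as you are. Keep the fluorescence shutter closed to spare the embryos unnecessary blue light, and hold the temperature at the slide steady, since that strongly affects the rate. At 25°C, cellularization takes roughly an hour, with the membrane front advancing slowly at first and then speeding up once it passes the base of the nuclei.

If you later image a GFP line, use these w1118 embryos at identical settings as your background control. A band-pass emission filter and a confocal section near the surface will exclude much of the yolk signal.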